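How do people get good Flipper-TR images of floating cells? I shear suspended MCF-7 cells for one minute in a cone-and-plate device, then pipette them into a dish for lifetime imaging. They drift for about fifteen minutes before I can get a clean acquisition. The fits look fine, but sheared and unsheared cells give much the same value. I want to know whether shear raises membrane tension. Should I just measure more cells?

More cells won't help if they have relaxed during those fifteen minutes. Fix them the moment shearing ends. It sounds wrong, since paraformaldehyde leaves most lipids mobile, but prestained cells fixed while stretched can keep their longer lifetime.

Load the living cells with 1 µM Flipper-TR for 40 minutes at 37 °C. Take one aliquot before shear, one immediately afterwards and one ten minutes later. Put each straight into 4% paraformaldehyde for 15 minutes at room temperature and wash twice. Now they can settle on poly-L-lysine glass. Keep that wait equal across samples, focus on the equator, and use the component with most photons from a biexponential fit. Look at the maps too, as averages can conceal patches.

This has not been widely validated, so include your own positive control. Put stained cells in full-strength and half-strength PBS, about 274 and 137 mOsm, and fix them identically before the swelling subsides. The diluted sample should read higher. If it doesn't, fix earlier or image live before believing any negative result.

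Compare only among identically fixed samples, and don't apply a live-cell tension calibration.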